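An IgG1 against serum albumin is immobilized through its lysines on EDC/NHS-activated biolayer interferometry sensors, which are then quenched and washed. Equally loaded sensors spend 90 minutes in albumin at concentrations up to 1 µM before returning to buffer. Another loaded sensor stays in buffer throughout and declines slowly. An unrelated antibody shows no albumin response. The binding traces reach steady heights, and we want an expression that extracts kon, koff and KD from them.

Begin with what contributes to the signal. After baseline alignment, a sample sensor reads

X(t) = B(t) − Ws(t) + d(t),

where B is the signal from bound antigen, Ws is the signal lost through departing antibody, and d is background drift. The reference reads

Y(t) = −Wr(t) + d(t),

where Wr is its own antibody loss. Their difference is therefore

S(t) = B(t) − [Ws(t) − Wr(t)].

Subtraction isolates binding when the bracket vanishes. That can fail on protein A or Fc receptors, which release some antibodies faster once antigen is bound. Ws then exceeds Wr, and the growing difference can offset binding and imitate equilibrium.

In this experiment, EDC/NHS chemistry has joined the antibody covalently to the surface. Albumin binding cannot release it, so both loss terms are negligible, even over 90 minutes at 1 µM. The slow decline belongs to d(t), and S(t) = B(t). Ordinary subtraction applies, with no release term.

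For independent, equivalent sites at albumin concentration C, the occupied fraction θ obeys

dθ/dt = kon·C(1 − θ) − koff·θ.

Integrating from θ = 0 and multiplying by the saturating response Rmax gives

S(t) = Req[1 − exp(−(kon·C + koff)t)],

with Req = Rmax·C/(C + KD) and KD = koff/kon. When the sensor returns to buffer at time t0, C becomes zero, so

S(t) = S(t0)·exp(−koff(t − t0)).

The analysis follows directly.

1. Zero each trace at the baseline preceding association.
2. Subtract the buffer sensor from every sample.
3. Fit both phases across all concentrations with shared kon and koff, and examine the residuals for systematic departures.
4. Calculate koff/kon and compare it with the KD obtained by fitting the steady heights against C.

Those heights can be read as equilibrium responses in the usual way.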